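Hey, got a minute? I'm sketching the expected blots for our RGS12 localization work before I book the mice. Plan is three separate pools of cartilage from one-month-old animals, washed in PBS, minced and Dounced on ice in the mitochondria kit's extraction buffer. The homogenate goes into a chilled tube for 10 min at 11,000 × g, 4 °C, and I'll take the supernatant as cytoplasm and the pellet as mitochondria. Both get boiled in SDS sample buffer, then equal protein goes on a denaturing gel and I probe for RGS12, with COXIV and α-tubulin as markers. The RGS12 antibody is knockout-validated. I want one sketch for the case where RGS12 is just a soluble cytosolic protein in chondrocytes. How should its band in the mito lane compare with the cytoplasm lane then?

The tempting sketch is a strong cytoplasm band and an empty mito lane, but that depends on what ends up in your pellet. Mitochondria kits are built around cultured cells and soft tissues such as liver, where a Dounce breaks most cells and a low-speed spin removes the survivors, nuclei and debris. Chondrocytes sit inside a tough collagen and proteoglycan matrix, even at one month, so many will survive Douncing. Your plan also has no clearing spin. Everything from cartilage fragments to intact cells will therefore pellet with the mitochondria, and boiling in SDS will release their cytosol into that lane.

This would be negligible if nearly every cell broke, but here the trapped cells could easily be the majority. Extracted matrix protein will also count towards your equal loading, diluting the two lanes by different amounts, so the exact ratio is hard to predict. COXIV will still look convincingly enriched, and knockout validation won't help, because the misplaced band really is RGS12.

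For purely cytosolic RGS12, I'd sketch a clear band in both lanes, with the mito band possibly rivalling the cytoplasmic one and α-tubulin behaving similarly. That blot would not show mitochondrial localization. Before booking the mice, plan to release the chondrocytes with collagenase, wash and homogenize them, and clear once or twice at about 700 × g before the 11,000 × g spin. Wash that pellet, and add LDH and a nuclear marker, since cold-stable tubulin can pellet by itself. With that preparation, cytosolic RGS12 should be faint or absent in the mito lane.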